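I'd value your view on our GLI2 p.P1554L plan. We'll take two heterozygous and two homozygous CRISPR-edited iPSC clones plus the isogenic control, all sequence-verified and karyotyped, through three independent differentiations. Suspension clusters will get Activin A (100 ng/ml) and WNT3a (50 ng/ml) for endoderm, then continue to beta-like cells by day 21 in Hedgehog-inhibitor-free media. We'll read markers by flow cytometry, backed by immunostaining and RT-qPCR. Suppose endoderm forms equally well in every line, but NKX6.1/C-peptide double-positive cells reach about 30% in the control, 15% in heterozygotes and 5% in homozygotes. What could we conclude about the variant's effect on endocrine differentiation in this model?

Let's ask what separates these lines besides genotype. The edited clones have been through editing and single-cell cloning, which the control may not have, and karyotyping misses small changes. Could that give us 30%, 15% and 5%? We would need incidental defects to track allele dose across four clones while sparing endoderm. Heterozygotes and homozygotes also share the same handling, yet differ threefold. Provided the clones are independently derived and each pair agrees, that explanation is unlikely.

Next we consider the medium. Omitting a Hedgehog inhibitor need not affect every genotype equally, because GLI2 acts in that pathway. But a different response to endogenous Hedgehog would itself be an effect of the variant, and the control's 30% shows that the protocol works. This limits our claim to these conditions without undermining it.

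We can therefore conclude that p.P1554L impairs formation of NKX6.1/C-peptide double-positive beta-like cells in an allele-dose-dependent way, by about half with one copy and over 80% with two. Equal endoderm formation places the visible defect after that stage. To distinguish impaired pancreatic specification from impaired endocrine commitment or survival, we would examine PDX1/NKX6.1 progenitors, NEUROG3 induction and cell numbers at intermediate stages.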